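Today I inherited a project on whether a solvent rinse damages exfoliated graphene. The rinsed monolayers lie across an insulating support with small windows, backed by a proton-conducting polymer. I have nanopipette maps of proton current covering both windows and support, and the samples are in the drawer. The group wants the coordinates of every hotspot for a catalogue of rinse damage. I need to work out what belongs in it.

I must lay each current map over an image of the wrinkles before calling anything damage. That means taking atomic force microscopy height and adhesion scans with the polymer in place, wide enough to catch windows beyond the mapped area.

Simply listing bright spots could blame the rinse for what intact graphene does. Strain appears to ease proton passage, so wrinkles and rims at windows can light up without defects. Even on solid support, protons could enter the hollow beneath a wrinkle and drain to a window, probably through water.

For each supported hotspot, I will ask whether it sits on a ridge and whether the activity follows that ridge to a window. If so, I will file it as likely transport. If not, it goes on my shortlist for leakage or damage. My baseline will come only from smooth supported patches well clear of ridges and rims.

I should be cautious, because this sideways route has only slight support, all from hBN. I will check that the hotspots wet like their surroundings and look for a Raman D peak as independent evidence of defects.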